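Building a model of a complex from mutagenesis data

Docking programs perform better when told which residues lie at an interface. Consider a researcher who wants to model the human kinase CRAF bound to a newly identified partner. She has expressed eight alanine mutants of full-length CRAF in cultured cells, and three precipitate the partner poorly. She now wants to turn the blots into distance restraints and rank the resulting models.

The customary move is to restrain every residue whose mutation weakens binding, yet some may lie nowhere near the partner. CRAF is held inactive partly by phosphorylation at S259. A substitution that increases this phosphorylation could reduce binding indirectly, and the program would then build a convincing model around the wrong surface.

Validate the restraints before docking. Assemble eighteen constructs: wild type, S259A, and the eight substitutions on each background. In one experiment, measure precipitated CRAF, partner and phospho-S259, with S259A as the antibody's negative control. Normalise to CRAF, then refer single mutants to wild type and double mutants to S259A, whose baseline binding may be higher.

Retain a residue as a possible contact when its mutation impairs binding on both backgrounds and the protein still folds. Drop the restraint when phosphorylation rises and S259A restores binding, although neighbouring residues may still belong to the interface. Where restoration is partial, dock with and without that restraint and report how much the model depends on it. Even the retained contacts remain hypotheses, since co-precipitation does not prove direct binding.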